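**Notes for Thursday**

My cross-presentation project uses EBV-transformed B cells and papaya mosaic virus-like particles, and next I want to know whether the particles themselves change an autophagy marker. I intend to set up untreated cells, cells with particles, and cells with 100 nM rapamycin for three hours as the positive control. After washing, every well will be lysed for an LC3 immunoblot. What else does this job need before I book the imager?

Rapamycin in these cells makes me think of the coculture problem. After about seven hours of treatment, they elicit less IFN-γ from gp100-specific T cells despite extensive washing, even with minimal peptide. That is probably general suppression, and if I were inferring processing from a T-cell response, I would need matched peptide at every dose.

But Thursday's cells all go into lysis buffer. I am measuring LC3 in the B cells themselves. Whether the drug makes them poorer stimulators or travels with them to the T cells, there is no T-cell response here for it to lower. Three hours at 100 nM works as an LC3 positive control in this cell type, so the ordinary protocol fits.

1. I will split one healthy culture into equal wells in fresh complete medium, so that feeding and density are the same throughout.
2. I will include untreated cells, particles, particle buffer, rapamycin and its matching solvent. That gives each treatment its proper baseline.
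3. At three hours, I will collect the cells, wash them in cold PBS and lyse them with protease inhibitors.
4. I will load equal protein on a gel that separates LC3-I from LC3-II, transfer to PVDF, and probe for LC3 and a loading control.
5. Using unsaturated exposures, I will normalize LC3-II to the loading control. I will check rapamycin against its solvent first, then compare particles with their buffer.
6. I will repeat with independent cultures and describe the outcome as a change, or no detectable change, in LC3-II abundance.

Peptide wells and cell-mixing controls would contribute nothing to this blot. I am keeping rapamycin as my positive control and booking the imager.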